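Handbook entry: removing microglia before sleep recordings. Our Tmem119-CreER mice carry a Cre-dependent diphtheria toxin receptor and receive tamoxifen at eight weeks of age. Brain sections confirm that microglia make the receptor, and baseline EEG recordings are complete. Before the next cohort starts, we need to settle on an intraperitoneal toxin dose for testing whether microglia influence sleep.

1. Choose tissues from body-wide Tmem119 expression data. Include lung, because adult interstitial macrophages express Tmem119 and tamoxifen may make them susceptible too.
2. Titrate from zero through low doses. With constitutive Tmem119/Cx3cr1 targeting, these macrophages die at roughly a tenth of the dose that reduces microglia. Our line needs its own measurement.
3. Count microglia and interstitial macrophages on days 1, 3 and 7, because lung can empty and refill within a week.

Escalating until the brain responds, then checking other organs, can miss peripheral loss entirely.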